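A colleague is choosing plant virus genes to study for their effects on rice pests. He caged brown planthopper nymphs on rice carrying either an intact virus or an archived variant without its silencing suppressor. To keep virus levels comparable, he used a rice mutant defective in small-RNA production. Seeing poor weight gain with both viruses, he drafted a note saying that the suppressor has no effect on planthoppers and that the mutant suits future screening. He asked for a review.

Every insect in this comparison fed on rice short of small RNAs. With fewer of these to bind, a suppressor may be freer to act on other host targets. The intact virus could thus make the plants toxic while the variant merely deters feeding, leaving the weights alike. Neither claim in the note follows yet. This concern comes from limited work on aphids, so he should test it directly in rice.

First, he should grow normal and mutant rice with mock, intact and variant treatments, verifying titers. Normal rice with intact virus sets the standard.

Second, he should weigh at least 24 day-old nymphs per treatment before and after five days, adjusting the timing if planthoppers require it. Growth rate is (ln final weight − ln initial weight)/days.

Third, all groups should spend a further interval on healthy wild-type rice. Their growth rates are judged against transferred mock insects from the same genotype.

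Fourth, he should collect 12-hour electrical penetration graphs from about 15 separate adults per treatment. Phloem ingestion should be compared with matching mocks across the whole recording and within each half, as effects may develop late.

Fifth, he should quantify any suspected deterrent and test whether rice deficient in its synthesis loses the resistance.

The transfers and recordings matter most. Slow growers that ingest less and then recover indicate deterrence. Those that ingest normally or more and fail to recover indicate toxicity. Remaining combinations are inconclusive. If the variant at full titer reproduces the standard mechanism, the suppressor is unnecessary for triggering it, although it may aid accumulation. If intact virus acts differently only in mutant rice, he has uncovered a latent suppressor activity, and that background could mislead his screen.

He should confirm the attribution in plants expressing viral proteins alone and in pairs, including any overlapping product shortened by the deletion, since one protein can mask another.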